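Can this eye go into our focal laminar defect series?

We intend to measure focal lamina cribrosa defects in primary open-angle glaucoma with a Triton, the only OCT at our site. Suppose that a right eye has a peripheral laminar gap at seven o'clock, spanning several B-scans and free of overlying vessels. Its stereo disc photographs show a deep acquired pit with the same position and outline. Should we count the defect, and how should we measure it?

Best answer: Yes, count it and measure it in the ordinary way.

There is a situation in which I would hold back. Conventional 1 µm swept-source OCT, including the Triton, can display a dark band beside the lamina in glaucoma because its polarization-dependent detection misses some returning light. That band can run through several B-scans and appear en face. When the OCT gap is the only evidence of disinsertion, it has to survive polarization-independent imaging or be reported as suspected.

Your eye has other evidence. The stereo photographs show an excavation with the same position and outline as the gap. The tissue loss is visible without OCT, and a quirk of OCT detection cannot put a pit in a photograph. You don't need to send this patient elsewhere for another scan.

Proceed as follows.

1. Align the en face OCT image with the disc photograph, using vessel branch points, and mark the pit on both.
2. Check that the volume has adequate signal and no motion break through that region, as you would before any measurement.
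3. Step through the B-scans and trace the anterior laminar surface on each, marking where it is interrupted.
4. Measure the greatest width of the defect with the calipers, applying your usual magnification correction. Measure depth from the neighboring laminar surface wherever the floor is visible.
5. Outline the defect en face, and record its clock hour and circumferential extent.
6. Have your second reader repeat the measurements, and save the photographs with the scans.

The photographs support this particular lesion, so a gap elsewhere in the disc would need its own evidence. For the one at seven o'clock, write "Focal lamina cribrosa defect on Topcon DRI-OCT Triton, corresponding to an acquired optic disc pit on stereo photographs," and include the eye in your series.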